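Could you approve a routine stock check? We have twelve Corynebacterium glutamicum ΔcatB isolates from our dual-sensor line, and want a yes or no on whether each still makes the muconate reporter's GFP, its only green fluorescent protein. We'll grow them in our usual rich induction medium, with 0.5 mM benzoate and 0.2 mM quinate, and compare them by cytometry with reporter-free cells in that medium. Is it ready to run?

You are combining feeds, and an ingredient's apparent inactivity can end when its surroundings change. A protease placed in the mitochondria of adenine-requiring yeast, for example, seems inert until adenine becomes scarce, for reasons still unknown. In your organism, quinate yields no muconate and no muconate signal by itself, yet from as little as 0.1 mM it magnifies the response to benzoate when qsuB is present.

That may well happen in these cultures. To mislead you, though, it would need a conclusion resting on how bright the positives are. You are scoring only presence or absence. Quinate can make a working reporter brighter, but cannot produce green protein in a cell that has lost the gene. Go ahead with your usual medium, and keep the isolates that are clearly above the reporter-free control.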